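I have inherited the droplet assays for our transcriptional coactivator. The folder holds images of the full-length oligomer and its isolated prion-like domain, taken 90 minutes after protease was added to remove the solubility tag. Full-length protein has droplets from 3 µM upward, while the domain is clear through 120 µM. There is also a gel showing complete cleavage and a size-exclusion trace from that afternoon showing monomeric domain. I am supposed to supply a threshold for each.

What stands out is that every observation of the weakly interacting domain was made within hours of cleavage. Such proteins can remain clear and monomeric for 10–12 hours and then condense, probably because nucleation is slow. Neither the gel nor the trace tells me what those wells would have contained by morning.

So I cannot write "above 120 µM". For now, the entry is "no droplets at 90 minutes, threshold undetermined".

I will concentrate the domain with its tag on, extend the series to at least 300 µM if it allows, and rerun both constructs. The chambers get sealed as soon as protease goes in, since evaporation would raise the concentrations. After at least 12 hours at one temperature, I will image everything together. Twelve hours is only a starting point, so I will return at 24 and continue if the boundary is still dropping.

Once I have checked that the objects are round droplets, I can bracket each apparent threshold between the highest clear and lowest positive well, giving time, temperature and buffer.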